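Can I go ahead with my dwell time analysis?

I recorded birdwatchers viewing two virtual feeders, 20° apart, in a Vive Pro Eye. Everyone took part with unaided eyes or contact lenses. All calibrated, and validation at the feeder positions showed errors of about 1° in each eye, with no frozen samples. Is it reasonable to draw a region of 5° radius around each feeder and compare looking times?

Yes. Extra fitting care matters on this headset when people wear glasses, whose frames can tuck the rubber flaps over the infrared illuminators. In that case you fold the flaps down, warm the headset against fog, and allow for poorer data. Nobody in your sample wore frames, and contacts track comparably to unaided eyes. Your validation also shows errors well inside your regions, which do not overlap. Sum each person's time within each region and compare the feeders with your usual paired analysis. You have no reason to repeat the sessions.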